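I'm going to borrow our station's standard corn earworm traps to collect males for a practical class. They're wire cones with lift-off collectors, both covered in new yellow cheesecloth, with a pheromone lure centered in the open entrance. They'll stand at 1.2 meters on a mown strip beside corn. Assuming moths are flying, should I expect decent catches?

Best answer: With any scent-baited trap, it's worth asking whether the animal can also see it well, since a source that blends in may be missed. Earworm males appear to use brightness against vegetation at night, and wire cones underperform when their dull gray mesh is left exposed.

Yours, however, have clean yellow cloth on both parts and will stand in the open. Yellow performs well, much as white does, and the two probably look similar to the moths. The contrast that bare wire lacks is already there.

Expect good catches for whatever flight is under way, with the usual nightly swings. Put the traps out just as the station supplies them.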